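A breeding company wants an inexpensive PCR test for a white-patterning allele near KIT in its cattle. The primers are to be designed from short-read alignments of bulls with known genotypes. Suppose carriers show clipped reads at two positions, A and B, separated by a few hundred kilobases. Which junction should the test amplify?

Most people would join A to B and design primers across the predicted junction. To see why that can fail, work forward from the DNA to the alignments.

A true rearrangement between A and B produces reads that cross new junctions, giving carrier-specific clipping at both. Now let carriers instead have a segment at A that the reference lacks. Reads entering it from either flank clip at A. Reads from within it have no correct destination, so the aligner takes the best partial match and clips the rest. At cattle KIT, this can build a second cluster at a distant, intact B, probably through a short shared repeat.

Both arrangements therefore predict two clusters that follow genotype, and adding bulls cannot separate them. Yet under the second, the A-to-B junction does not exist, and a test for it would miss carriers. The arrangements differ in the continuous sequence through each site, so that is what must be measured.

1. Since PCR favours shorter alleles, extract high-molecular-weight DNA from contrasting homozygotes.
2. Since either site could be intact, place primers in clean flanks around both.
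3. Begin long-range PCR with 10 touchdown cycles annealing from 70°C, decreasing 1°C each cycle, then 25 at 60°C. Use a 13-minute extension at 68°C for 13 kb.
4. Size the products on 1% agarose and obtain long reads from them.

It also follows that supplying the true source will draw misplaced reads back, whatever attracted them elsewhere. Correct the recovered consensus with short reads, position it by BLAST and add it to the reference, refining the junctions until they stop clipping. Remap the bulls and inspect A and B. Where one missing segment is responsible, expect both clusters to largely resolve.

Design the company's test across a junction present in the sequenced carrier allele, with a companion product for the non-carrier allele at the same site.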